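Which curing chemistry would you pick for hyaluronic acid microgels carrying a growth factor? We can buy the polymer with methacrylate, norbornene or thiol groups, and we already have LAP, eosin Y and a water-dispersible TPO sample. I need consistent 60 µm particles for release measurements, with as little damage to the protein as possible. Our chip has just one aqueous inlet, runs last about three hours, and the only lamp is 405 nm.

I'd pick norbornene HA with a dithiol crosslinker and LAP. It tolerates oxygen and needs less radical exposure than methacrylate, which spares the protein. Thiolated HA can crosslink in the syringe, eosin Y suits green light, and dispersible TPO brings surfactant that can cause jetting and uneven sizes unless the loading is very low.

Start with 1.5% low molecular weight HA, 0.05% LAP and PEG dithiol at 0.8 thiols per norbornene. Avoid DTT, which readily reduces protein disulfides. Cure downstream at about 10 to 20 mW/cm² for 30 to 60 seconds, and size the particles after swelling.

Keep the syringe cool, dark and near pH 6.5, and check beforehand that the mix stays fluid and bioactive for three hours. If it doesn't, reload hourly, or use methacrylate with LAP if thiols harm your factor. Confirm released activity with a cell assay.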